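Anyone tracing lipid synthesis with labelled galactose would expect that removing competing glucose improves labelling. In fibroblasts it reportedly does the reverse, probably because galactose alone is a poor source of the energy and materials needed to build lipids.

Isolated mouse muscle offers a related surprise. Stretch activates its growth signals in a simple nutrient buffer, but detectably boosts protein synthesis only in fuller medium, possibly owing to extra nutrients. In each case, cells with sugar available seem less capable than they are.

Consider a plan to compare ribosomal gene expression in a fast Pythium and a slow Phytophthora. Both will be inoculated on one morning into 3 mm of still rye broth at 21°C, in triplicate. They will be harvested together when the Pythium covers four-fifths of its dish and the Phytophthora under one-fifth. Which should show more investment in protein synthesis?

The plan measures capacity without establishing supply, and an undersupplied cell tends to understate what it can do. The Pythium resembles the restricted fibroblast, although it imposes its own restriction, and its expansion is as misleading as the muscle's signal. It will have almost no free amino acids left, so may rank unexpectedly low, though the response of these genes needs measuring.

A fair comparison matches residual amino acids, even if harvest days differ. About half can be used by 20% coverage, and biomass still climbs after exhaustion. Begin near that coverage, assay each dish's filtered, deproteinized broth against an uninoculated reference, and compare cultures retaining similar amounts, about half or more.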